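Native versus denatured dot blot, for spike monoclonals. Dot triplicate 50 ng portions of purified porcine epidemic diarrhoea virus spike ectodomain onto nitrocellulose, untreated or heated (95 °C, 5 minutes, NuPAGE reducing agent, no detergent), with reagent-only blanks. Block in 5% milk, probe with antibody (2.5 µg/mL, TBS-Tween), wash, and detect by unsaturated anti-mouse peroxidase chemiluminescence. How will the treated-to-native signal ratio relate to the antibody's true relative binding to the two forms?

The signal ratio reflects relative binding provided that similar amounts of both forms stay on the membrane and that the treatment affects only the antigen.

Unequal retention is the first concern. Nitrocellulose holds roughly 80 to 100 µg of protein per square centimetre, so 50 ng in a dot a few millimetres wide is far below capacity. Both folded and unfolded forms of a large glycoprotein adsorb well, and the sample contains no detergent to interfere. Heating could aggregate some spike or leave it on the tube wall, but small aggregates also bind the membrane. With the sample mixed and spotted without clarification, losses should be modest, whereas making a fully reactive antibody look negative would require losing most of the protein.

Carried-over reducing agent could in principle damage the antibody or disturb peroxidase detection. However, dithiothreitol is small and soluble, and a microlitre or two is diluted thousands of times during blocking and then poured away before the antibody arrives.

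Finally, adsorption and drying can unfold some of the untreated spike, exposing epitopes that are hidden in solution. This could give an antibody to a buried linear epitope some native signal. Many conformational epitopes survive spotting, however, and the disulfides remain intact, so the disturbance is usually much smaller than that caused by heat and reduction.

The treated-to-native ratio should therefore track the antibody's relative binding to the two preparations reasonably well, without a large systematic distortion. After blank subtraction, a ratio near zero indicates an epitope that depends on folding or disulfides, a ratio near one indicates an epitope that survives treatment and is probably linear, and a ratio well above one indicates an epitope exposed by unfolding. It is a semiquantitative measure of binding at 2.5 µg/mL, rather than a ratio of affinities.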